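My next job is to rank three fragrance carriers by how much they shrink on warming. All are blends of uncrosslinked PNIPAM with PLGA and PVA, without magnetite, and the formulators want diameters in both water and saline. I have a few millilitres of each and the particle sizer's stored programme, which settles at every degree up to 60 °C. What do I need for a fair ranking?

A ranking taken straight from that programme would treat each hot diameter as a property of the recipe alone. In water, these blends finish larger after stepped heating than after one jump. Almost complete loss of shrinkage is established only for the magnetite-loaded blend, so I won't assume anything that severe, but I do need to control the rate.

I'll match concentrations, size each carrier at 25 °C and send it directly to 60 °C. For water, roughly 13 °C/min and a 30-second equilibration will do. Then I'll cool it and check that the cold distribution reappears. My table needs the real heating rate and whether sizes are by volume or intensity. Transition temperatures can come from separate scans, degree by degree over 30–36 °C.

In hot saline, free PNIPAM aggregates for hours, though I can't say that PVA-stabilised carriers will. I'll read promptly at one fixed delay, check drift against the water samples, and list medium and elapsed time.

I'll rank the carriers on their jump results within each medium.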